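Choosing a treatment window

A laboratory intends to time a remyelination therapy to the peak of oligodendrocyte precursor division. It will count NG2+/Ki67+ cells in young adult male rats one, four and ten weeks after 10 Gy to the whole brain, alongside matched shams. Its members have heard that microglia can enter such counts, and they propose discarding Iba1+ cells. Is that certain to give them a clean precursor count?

Exclusion is the right first move, though the remaining cells are only presumptive precursors. Dividing microglia can stain for NG2, usually keep their processes, and increase about eightfold at one week, so they might shift the apparent peak. A truly Iba1+ cell never belongs in the count, and nearly all NG2+/Iba1− cells in adult rats express the precursor marker PDGFRα. Measure the Iba1+ share of NG2+/Ki67+ cells in both groups at each time. If it is appreciable, exclude those cells, and confirm that PDGFRα marks retained cells but not discarded ones before choosing the window.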